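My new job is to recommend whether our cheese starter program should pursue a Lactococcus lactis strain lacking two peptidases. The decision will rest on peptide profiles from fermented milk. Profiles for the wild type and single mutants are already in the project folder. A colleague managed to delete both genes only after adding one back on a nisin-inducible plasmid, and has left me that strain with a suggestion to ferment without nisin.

Leaked peptidase could distort the profile and my recommendation. Needing the plasmid during construction does not establish that the finished strain needs it, so I will test that first by passaging without antibiotic or nisin and confirming plasmid loss by PCR. I will sequence the parent and the strain before and after curing, then test extra mutations by restoring each gene and separately disrupting it in the parent. The verified null goes into additive-free milk beside plasmid-free controls, with growth measured. Depletion, with residual peptidase quantified, is my fallback if no healthy, unsuppressed null emerges.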